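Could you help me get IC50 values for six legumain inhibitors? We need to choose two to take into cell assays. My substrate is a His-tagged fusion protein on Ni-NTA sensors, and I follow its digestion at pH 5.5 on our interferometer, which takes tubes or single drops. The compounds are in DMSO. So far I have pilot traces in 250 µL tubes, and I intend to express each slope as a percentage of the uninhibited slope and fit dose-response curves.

Collect the rates in 4 µL drops before fitting any curves. At this pH, tagged substrate leaches off Ni-NTA in a tube, so even fully inhibited legumain will seem active. That false floor can distort your IC50 values. In a drop, net leaching essentially stops.

1. Take a 30-second tube baseline, then saturate the sensor in a drop, trying 14 µM substrate for 60 seconds.
2. Rinse in a tube for 60 seconds, without waiting for the decline to end.
3. Give a final 30-second wash in a fresh drop with matched DMSO. Expect the trace to level off.
4. Exchange that drop for enzyme plus inhibitor, and fit the linear fall at about 2 to 10 seconds.

Calculate percent activity as 100 × (rate − blank)/(uninhibited rate − blank), and fit it against log inhibitor concentration. Use a drop blank, because subtracting tube drift would overcorrect. Keep loading equal and enzyme within the range where rate is proportional to it.

Drop stability has been checked under few conditions, so first verify that buffer and fully inhibited enzyme read nearly flat. If they still fall, change the capture chemistry.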